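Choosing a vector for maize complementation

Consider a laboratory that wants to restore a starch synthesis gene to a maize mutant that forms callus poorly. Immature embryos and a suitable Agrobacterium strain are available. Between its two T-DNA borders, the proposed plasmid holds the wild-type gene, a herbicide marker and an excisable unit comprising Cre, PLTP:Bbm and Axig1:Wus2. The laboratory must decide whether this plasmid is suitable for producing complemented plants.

The standard choice is to drive Wus2 from Axig1, whose drawback is low output. This matters when morphogenes and trait arrive from different cultures, since cells holding only the trait must borrow WUS from those around them. A strong promoter, such as PLTP, is then required.

In this plasmid, however, the starch gene and Wus2 lie between the same borders. They enter a cell together, and WUS acts where it is made. The standard choice is therefore sound. Transform with the plasmid unchanged, excise the morphogenes, and genotype the selected regenerants to verify their removal.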